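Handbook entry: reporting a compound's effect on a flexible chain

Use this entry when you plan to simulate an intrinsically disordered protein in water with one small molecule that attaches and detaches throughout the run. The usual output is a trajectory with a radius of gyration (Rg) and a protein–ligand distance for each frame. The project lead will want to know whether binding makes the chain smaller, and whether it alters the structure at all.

Every frame in this design comes from a box containing ligand, so there is no independent reference. In replica exchange simulations of a disordered androgen receptor fragment, unbound frames are about 1 Å more expanded than a protein-only (apo) run, enough to explain all the apparent compaction. For other proteins, assume neither agreement nor mismatch.

1. Run apo with the same protocol and similar length, to supply the baseline.
2. Call frames bound when any protein and ligand heavy atoms are within 6.0 Å.
3. Compare bound, unbound and apo Rg with blocking errors, because successive frames are correlated. If unbound and apo differ beyond error, report both and try longer runs or repeats before claiming a size change.
4. Compute helicity, Sα = Σ(1 − x⁸)/(1 − x¹²), over six-residue windows, where x is Cα RMSD from an ideal helix divided by 1.0 Å. An unchanged mean size can hide a gain in compact helical states.
5. Plot free energy against Rg and Sα. Start with Sα > 6.0 and Rg < 1.3 nm, adjust to the apo surface, and vary the Sα cutoff to expose dependence on that boundary.
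6. Report bound minus apo for both mean Rg and this region's population.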